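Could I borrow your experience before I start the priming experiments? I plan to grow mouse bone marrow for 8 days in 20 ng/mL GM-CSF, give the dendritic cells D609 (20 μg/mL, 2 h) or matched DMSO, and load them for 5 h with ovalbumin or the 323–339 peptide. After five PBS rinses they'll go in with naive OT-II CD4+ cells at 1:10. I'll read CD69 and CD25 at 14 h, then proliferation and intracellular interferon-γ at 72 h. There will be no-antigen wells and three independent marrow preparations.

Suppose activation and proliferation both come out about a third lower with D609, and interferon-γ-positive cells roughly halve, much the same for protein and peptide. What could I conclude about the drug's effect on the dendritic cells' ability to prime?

Let's follow a dendritic cell through the day. It spends two hours in roughly 75 μM D609, which can disturb phosphatidylcholine and sphingomyelin metabolism, then five hours with antigen, and is rinsed five times before meeting a T cell. It may start recovering once the drug is removed or decays, but that would shrink an effect, and our 14 h readout shows a deficit during the early contacts.

Could it carry enough drug across to inhibit the T cells directly? Even if each rinse left a tenth of the liquid behind, we would dilute free drug about 100,000-fold. D609 is a small, water-soluble and fairly short-lived compound, and anything held inside the dendritic cells would escape into a vastly larger volume. We would need micromolar concentrations to persist, so carryover is unlikely.

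Could our cell instead be dying by the time it arrives? Inhibiting sphingomyelin synthesis can raise ceramide, but we would probably need to lose a third or more of the cells to explain this result. That seems unlikely after a brief exposure at an ordinary working dose. Setting the 1:10 ratio from live counts after rinsing, and checking a spare well the next morning, covers it.

Now we compare the antigens. Ovalbumin needs uptake and proteolysis, whereas the peptide can load directly onto MHC class II. Similar losses with both point towards something they share, such as surface MHC II, costimulation, cell contact or cytokine output.

We could therefore conclude that D609 pretreatment moderately reduces these cells' ability to prime naive CD4 cells, with fewer interferon-γ producers resulting, and that impaired antigen processing is unlikely to be the main cause. We couldn't yet name the responsible enzyme or claim a separate Th1-polarising defect, since weaker activation and fewer divisions also lower interferon-γ. Comparing interferon-γ within each division and measuring IL-12, MHC II and CD86 would be the next steps.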